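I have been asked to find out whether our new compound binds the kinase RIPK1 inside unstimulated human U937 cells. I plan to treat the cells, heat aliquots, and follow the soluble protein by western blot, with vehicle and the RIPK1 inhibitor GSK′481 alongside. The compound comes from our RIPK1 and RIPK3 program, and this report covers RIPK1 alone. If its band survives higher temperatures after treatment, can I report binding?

I will compare each RIPK1 melting curve with vehicle, using GSK′481 as my benchmark. This cellular thermal shift assay misleads in unstimulated U937 cells when the target is RIPK3, whose inhibitor GSK′872 binds the purified kinase domain yet gives no detectable shift on the blot. My target is RIPK1, which GSK′481 does stabilize in these cells, so the ordinary reading holds. I will give 20 µM compound for one hour, heat for three minutes across 44–52 °C, and report reproducible stabilization as evidence of RIPK1 binding.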